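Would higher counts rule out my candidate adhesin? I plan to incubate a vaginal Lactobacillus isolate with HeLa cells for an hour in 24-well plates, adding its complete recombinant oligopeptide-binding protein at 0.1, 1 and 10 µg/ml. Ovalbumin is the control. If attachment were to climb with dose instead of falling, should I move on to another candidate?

Look at what you're adding: a whole molecule, with all its binding surfaces. A decoy works by engaging just one side of an interaction. If it engages both, it becomes a cross-linker.

Your protein might bind back onto lactobacilli while holding a HeLa cell, and such bridging can swamp competition, giving ten times the control adhesion or more. Moving on could mean abandoning a real adhesin, though the rise alone wouldn't establish its native role.

Make a version lacking the N-terminal region but keeping the substrate-binding domain. Check by flow cytometry that it binds HeLa cells and that its signal on bacteria matches antibody alone. Run your three doses with this fragment, the complete protein and ovalbumin in the same experiment. Keep the candidate if the fragment inhibits while the complete protein enhances.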